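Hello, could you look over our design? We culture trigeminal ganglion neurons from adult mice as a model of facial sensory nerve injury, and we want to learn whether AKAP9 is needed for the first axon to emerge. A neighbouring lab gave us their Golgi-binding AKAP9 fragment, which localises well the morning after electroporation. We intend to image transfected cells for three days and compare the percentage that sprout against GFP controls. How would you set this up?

A dying neuron and a neuron blocked from initiating both score as axonless. In adult rat dorsal root ganglion cultures, that fragment harms survival too much for long movies, so keep it for readouts around 24–36 hours.

For your recording, electroporate fluorescently marked Cas9 with mouse AKAP9 guides before plating, and include a non-targeting control. Score initiation among viable, initially axonless cells, reporting deaths separately. Knockout acts quickly enough in the rat neurons, but your cells may differ. First stain for AKAP9 at 48 hours, compare survival, and check when controls sprout.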